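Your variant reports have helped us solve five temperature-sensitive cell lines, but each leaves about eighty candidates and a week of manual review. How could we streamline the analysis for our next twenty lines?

I'd analyse all the lines jointly and rank each shortlist by how well gene function matches the defect, so stain DNA, tubulin and actin after a day at each temperature. Variants shared with the parent or across independent lines can mostly go, so sequence the parent if that hasn't been done.

Keep nonsense, frameshift and splice variants alongside conserved, buried missense changes. Heat often inactivates an essential protein, but can also create a need for a missing one, so dispensability at 37 °C shouldn't count against a gene.

We would also rank by call quality, loss of the wild-type allele and predicted damage, favouring genes hit independently in several lines. Your five solved lines provide the test, as their causal variants should land near the top. Send those answers and your reasons for rejecting other candidates, so that we can automate the routine decisions.

You could then review ten per line, covering both mechanisms, and test the best by cDNA rescue, keeping the full list in reserve. For stubborn lines, try complementation by fusion or sequencing revertants.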